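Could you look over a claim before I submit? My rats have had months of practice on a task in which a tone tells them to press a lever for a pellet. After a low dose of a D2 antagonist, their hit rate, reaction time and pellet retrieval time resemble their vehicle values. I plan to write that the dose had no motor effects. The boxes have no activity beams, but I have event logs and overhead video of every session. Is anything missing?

Your claim needs a measure of movement that the rats were never trained to make. Well-rehearsed responses to a cue can survive dopamine antagonism that reduces spontaneous activity. A rat could therefore press and retrieve promptly while wandering much less between tones.

Track each rat's body centre in the videos, using identical settings for drug and vehicle. Extract the intervals between trials, leaving out pellet retrieval and eating. Divide distance travelled by the minutes analysed, so that unequal observation times cannot create a difference. Then calculate drug minus vehicle for each rat, and report the mean with its confidence interval. Examine movement near the lever separately from movement elsewhere, because a change confined to the lever area may reflect engagement.

If movement falls, write that the dose reduced spontaneous activity while sparing cued performance. If the interval excludes any reduction large enough to matter, you can say that locomotion was preserved under these conditions. The evidence for this difference in sensitivity is limited, and it varies with dose and timing, so let your videos settle it.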